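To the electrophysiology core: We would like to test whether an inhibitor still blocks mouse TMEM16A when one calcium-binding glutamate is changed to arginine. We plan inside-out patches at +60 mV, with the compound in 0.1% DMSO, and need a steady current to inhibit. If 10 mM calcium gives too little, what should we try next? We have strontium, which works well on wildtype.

Reply: Your fallback is recognised in much the same way as your first choice, and a substitute that close usually inherits the original's failures. Cell biologists meet this when two markers of broken DNA both vanish although breaks remain, possibly because their common signalling pathway is impaired.

Strontium suffers from the same mutations as calcium, probably because both prefer oxygen ligands. After two flat traces, you might abandon a usable construct.

Working well on wildtype doesn't predict working on a mutant, so we would try the ion least disturbed by such changes. Cadmium takes about a thousand times calcium's concentration to open wildtype, but opens mutants that 10 mM of either other ion cannot. You needn't introduce a cysteine. We will pilot 10 µM to 10 mM CdCl₂ without chelators, after the calcium series, expecting to need millimolar amounts. Please include wildtype and untransfected cells, so we can check that your compound still inhibits in cadmium and that the current belongs to TMEM16A.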